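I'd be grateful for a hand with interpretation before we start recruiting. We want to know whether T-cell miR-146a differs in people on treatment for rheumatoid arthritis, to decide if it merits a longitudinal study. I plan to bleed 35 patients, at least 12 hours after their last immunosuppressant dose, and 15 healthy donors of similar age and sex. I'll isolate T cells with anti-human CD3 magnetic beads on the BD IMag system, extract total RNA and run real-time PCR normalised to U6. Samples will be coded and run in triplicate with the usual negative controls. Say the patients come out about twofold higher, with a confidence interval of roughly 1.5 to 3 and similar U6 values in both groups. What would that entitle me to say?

CD3 beads bring along a few B cells and monocytes, which also express miR-146a, so I first considered whether those could produce your difference. Positive selection typically gives roughly 95% purity, and both groups go through the same procedure. Even if patient preparations alone contained an extra 5% of other cells, those cells would need about twenty times the T-cell level to double the signal. That is implausible enough that carryover doesn't change my reading.

You could say that miR-146a is about twofold higher in circulating T cells from treated rheumatoid arthritis patients than in healthy donors of similar age and sex, with the data compatible with a 1.5- to 3-fold increase. The similar U6 values argue against a shifting normaliser. This is an association in the total CD3 population, so it leaves open whether disease or treatment is responsible, and whether expression per cell or the mix of T-cell subsets has changed.

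That result would justify your longitudinal study, ideally with the first sample taken before treatment begins.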